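Why should an enzyme perform worse in company? Anchoring one enzyme on yeast fat droplets can raise a pathway's output, yet anchoring a second beside it can reduce the gain, probably because surface runs short. A component's apparent ability depends on what else is drawing on the resource it needs.

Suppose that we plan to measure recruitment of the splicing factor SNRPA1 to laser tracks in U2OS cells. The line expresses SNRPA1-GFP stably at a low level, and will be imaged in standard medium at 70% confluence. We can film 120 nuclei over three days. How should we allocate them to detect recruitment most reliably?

The contested resource is now the protein itself, with splicing and the damage track as its two users. Splicing probably holds most of it, so filming forty untreated nuclei daily would yield a precise but almost flat trace, easily mistaken for an inability to bind.

Replication cannot enlarge the free pool, so divide each day's nuclei among four conditions. Give ten vehicle, ten 50 μM DRB to inhibit transcription, and ten 100 nM spliceostatin A to inhibit splicing, staggering dishes to keep pretreatment near an hour. For the last ten, use transient expression at two to four times the stable level. Film immediately after damage and analyse the groups separately, expecting stripes in the last three.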